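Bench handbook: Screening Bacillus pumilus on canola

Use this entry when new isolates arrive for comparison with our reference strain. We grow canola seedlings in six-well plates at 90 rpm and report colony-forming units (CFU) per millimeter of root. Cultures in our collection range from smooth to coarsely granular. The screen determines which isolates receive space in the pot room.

1. Colonize two sets of six seedlings per isolate, plus imaging spares, for 48 hours. One set is insufficient because rinsed-root counts can shortchange granular isolates.
2. **Dip twice, slowly, and never rinse until the granules disappear.** They may be root biofilm, which tears off easily.
3. Photograph spares on either side of the rinse to identify isolates that shed.
4. Harvest set one to measure what stays attached.
5. **Put each set-two plant in fresh medium with an identifiable sterile seedling.** Add nothing else, so bacteria must come from the donor. Shake for 48 hours, then dip and harvest the recipient to measure spread.
6. Vortex roots for five minutes with glass sand in 1 mL saline. Inspect microscopically, because clumps and chains depress counts.
7. Plate, then adjust for root size: CFU/mm = colonies × dilution factor × 1 mL ÷ (mL plated × mm of root).
8. Rank each set by mean log CFU/mm. Prefer spread when rankings clash and shedding is pronounced, since set one then gives only a floor.
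9. Verify leaders in pots, as soil performance remains untested.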